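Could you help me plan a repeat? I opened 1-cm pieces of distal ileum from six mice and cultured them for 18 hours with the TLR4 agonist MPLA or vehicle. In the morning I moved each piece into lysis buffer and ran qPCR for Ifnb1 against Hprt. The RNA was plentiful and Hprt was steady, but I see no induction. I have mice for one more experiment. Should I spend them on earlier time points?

Keep the 18 hours and change the harvest. Overnight, villi fall into the medium with their epithelial and immune cells, and they can hold the whole detectable response. The wall you lysed gives good RNA and steady Hprt regardless.

1. Sort pieces by whether they bear a Peyer's patch, and pair MPLA with vehicle within each type and mouse. Limited evidence suggests that villi from patch-bearing pieces respond more strongly.
2. Harvest on ice. Lift out each piece and rinse it gently in cold PBS.
3. Collect all the medium with a wide-bore tip, adding that rinse and a well rinse.
4. Spin at about 500 × g for five minutes at 4 °C. These are starting settings, so check a spare well's pellet for villi by microscopy.
5. Lyse pellets immediately, and homogenize the walls separately.

For each fraction and piece type, calculate ΔCq = Cq(Ifnb1) − Cq(Hprt) and fold change = 2^−(treated ΔCq − vehicle ΔCq), with mice as replicates. Compare pellet RNA yield and integrity between groups. If every fraction is flat, then verify the agonist and try earlier times.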